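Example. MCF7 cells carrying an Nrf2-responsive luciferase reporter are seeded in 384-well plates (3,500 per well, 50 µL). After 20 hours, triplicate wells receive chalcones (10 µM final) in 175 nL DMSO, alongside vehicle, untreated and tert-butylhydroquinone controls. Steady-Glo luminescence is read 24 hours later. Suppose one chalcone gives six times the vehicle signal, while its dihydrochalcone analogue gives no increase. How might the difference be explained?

Start with what reaches your cells. Each compound arrives in 175 nL of DMSO in about 50 µL, or 0.35%. Solvent could blunt a reporter or harm cells, but that usually becomes substantial at around 1% or more. Both compounds and the vehicle wells get the same amount, and the sixfold response shows that the cells can respond in it.

Once in the medium, some compound will bind serum protein or plastic, and some will be metabolised. The dihydrochalcone could be lost this way, but it would have to fare much worse than a close analogue of similar size and lipophilicity, which is unlikely. Inside the cell their paths separate. The chalcone's α,β-unsaturated ketone reacts with thiols, so some is diverted to glutathione and some modifies Keap1 cysteines. Newly made Nrf2 then escapes degradation, enters the nucleus and drives luciferase production.

That luciferase accumulates and turns over until Steady-Glo lyses the cells. Some compounds bind and stabilise the enzyme, raising the signal without Nrf2. This could contribute, but it would have to supply most of a sixfold rise to change the interpretation, whereas thiol reactivity directly predicts the pattern you describe.

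The likeliest explanation is that the chalcone activates Nrf2 as a Michael acceptor. Reducing its conjugated carbon–carbon double bond removes that reactivity, so the dihydrochalcone leaves Keap1 working and the reporter at baseline. I'd report it as inactive at 10 µM over 24 hours, with the pair supporting a requirement for the enone.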